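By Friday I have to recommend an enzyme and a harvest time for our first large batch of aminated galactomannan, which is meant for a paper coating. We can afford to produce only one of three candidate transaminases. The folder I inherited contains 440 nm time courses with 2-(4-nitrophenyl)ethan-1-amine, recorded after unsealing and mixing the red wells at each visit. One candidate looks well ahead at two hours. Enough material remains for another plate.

I must rerun the plate upside down under clear adhesive film, and keep that single film on until the end. Shaking it this way deposits the red precipitate on the adhesive as a transparent layer, which I can measure by turning the plate upright at each visit. A replacement seal would lose the deposit. The inherited values came from opaque suspensions, so I cannot trust them for either yields or plateaus.

I will include 0.1–1.0 mM pyruvate standards, give them about 24 hours to finish, and calculate product as (blank-corrected absorbance − intercept) / slope. If samples exceed 1.0 mM, I need a smaller volume and a new calibration, or I could mistake the assay's ceiling for the harvest time.

My choice will rest on the full 36-hour curves, since the early leader may inactivate first. Afterward I will read the rinsed film and leftover liquid separately to look for color caught in gel. Evidence for accuracy on polymers is thin, so I will have the winner's product analyzed directly before we commit.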